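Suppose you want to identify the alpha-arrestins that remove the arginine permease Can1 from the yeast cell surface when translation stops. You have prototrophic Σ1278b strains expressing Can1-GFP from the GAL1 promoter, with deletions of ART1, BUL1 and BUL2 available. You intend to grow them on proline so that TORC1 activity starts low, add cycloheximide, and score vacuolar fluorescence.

Grow the cells on ammonium instead. On ammonium without Can1 substrates, cycloheximide-induced endocytosis requires Bul1/2 and proceeds without Art1. On proline, limited evidence suggests that it needs neither, so you could miss the Bul1/2 route altogether. The low TORC1 baseline is unnecessary, because cycloheximide increases Npr1 phosphorylation, a TORC1 readout, even on ammonium.

Grow wild-type, art1Δ, bul1Δ bul2Δ and triple-mutant cells at 29 °C in minimal medium at pH 6.1, containing 2–3% galactose and 10 mM ammonium sulfate. Omit arginine, which triggers mainly Art1-dependent endocytosis, and leave out lysine and histidine too. Add 3% glucose for one hour to shut off reporter expression. Then divide each culture, give one half 50 µg/mL cycloheximide for three hours, and image both halves.

Expect fluorescence to reach the vacuole in treated wild-type and art1Δ cells and to stay at the surface in both strains lacking Bul1/2. Report that pattern as a Bul1/2 requirement in Σ1278b grown on ammonium without Can1 substrates.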